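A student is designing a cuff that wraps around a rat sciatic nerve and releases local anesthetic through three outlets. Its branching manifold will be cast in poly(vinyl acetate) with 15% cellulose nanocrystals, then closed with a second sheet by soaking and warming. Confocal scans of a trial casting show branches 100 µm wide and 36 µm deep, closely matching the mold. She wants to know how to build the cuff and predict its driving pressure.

The natural first attempt is to peel the casting, seal it, and calculate from the scanned depth.

**1. Why would that disappoint, and how should she make the layers?**

Faithful copying does not mean the shape will last. Soaking and bonding would leave her branches roughly 9–18 µm deep. Stamping a flat sheet is no remedy, because it picks up very little relief.

She should cast the dimethylformamide dispersion on ridged PDMS and give it seven days in a 60 °C vacuum oven. The decisive step follows: the film stays on the mold and is heat-pressed between PTFE sheets at 90 °C for an hour. The cover gets the same treatment on its flat slab. This sacrifices a little initial depth but preserves the profile during sealing. The right pressure is unknown, so she should raise it only until test pieces survive bonding.

After cooling, she demolds. Brittle pieces can be eased off with water droplets and redried under vacuum for 30 minutes at 60 °C. Both sheets then soak overnight in 20 °C deionized water before alignment and 15 minutes of bonding at 50 °C.

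**2. Can she keep the present width?**

She should narrow the branches to about 50 µm. Wet composite has a modulus of only around 5 MPa, so a broad ceiling can cling to the floor after implantation despite pressing. This guideline rests on little animal work and depends on depth, cover thickness and wet stiffness. She should confirm flow with the cuff curled and again in place.

**3. How should she predict and verify performance?**

She should slice a sealed spare and measure height h and width w. For each segment of length L carrying flow Q at viscosity μ, ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)]. Halving h raises predicted resistance about sevenfold, although the estimate is rough for distorted sections. Finally, she should immerse each cuff and inject air, accepting it only if all three outlets bubble and nothing else does.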